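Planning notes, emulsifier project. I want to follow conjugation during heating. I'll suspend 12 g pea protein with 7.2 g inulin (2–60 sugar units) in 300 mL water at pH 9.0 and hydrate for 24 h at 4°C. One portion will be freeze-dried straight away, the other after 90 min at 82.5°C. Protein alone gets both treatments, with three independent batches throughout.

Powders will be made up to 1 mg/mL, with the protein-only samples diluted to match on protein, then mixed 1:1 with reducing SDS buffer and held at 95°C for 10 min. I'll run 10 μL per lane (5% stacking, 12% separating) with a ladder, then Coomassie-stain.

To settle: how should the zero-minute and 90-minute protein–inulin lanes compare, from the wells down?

Covalently attached inulin will stay on the protein in SDS, while free inulin won't stain. Each chain adds roughly 0.3–10 kDa, so conjugation should spread bands upwards. Only chains with a reducing end react readily, so I expect partial conversion.

Could the 95°C step conjugate my zero-minute sample? It lasts only ten minutes, near neutral pH, with reactants roughly a hundredfold more dilute, so its contribution should be negligible. Alkaline heating can also cross-link protein by itself, and the heated protein-only lane will show how much change to attribute to that.

From the wells down, the zero-minute lane should resemble unheated protein. It should have a fairly clear top, followed by distinct bands for convicilin near 70 kDa, vicilin near 50 and 30–35 kDa, and acidic and basic legumin near 40 and 20 kDa. The 90-minute lane should have more stain at the well and gel boundary, a diffuse high-mass smear, and then the same bands, somewhat fainter and trailing upwards. Smearing beyond that of heated protein alone would support conjugation.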